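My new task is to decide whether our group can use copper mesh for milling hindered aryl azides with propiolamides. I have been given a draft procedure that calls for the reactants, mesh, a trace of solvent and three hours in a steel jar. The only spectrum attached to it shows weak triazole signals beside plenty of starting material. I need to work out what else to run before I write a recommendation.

Following this draft could make me underrate mesh severalfold. Starting from metal doesn't mean I can skip the reductant, since sodium ascorbate can markedly improve these sluggish reactions, and bulky partners also need time. I'll put in one equivalent relative to alkyne and plan on 6–8 h at 30 Hz. Because the supporting evidence is sparse, I'll mill a second jar without it and track both by NMR with an internal standard at 3, 6 and 8 h. My recommendation will wait until conversion has flattened out.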